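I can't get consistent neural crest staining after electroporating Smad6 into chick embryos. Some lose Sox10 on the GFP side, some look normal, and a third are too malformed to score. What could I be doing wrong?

My best bet is variable electroporation, with too much current damaging some embryos and too little DNA reaching the crest in others. Sox10 loss is plausible with BMP inhibition, but damage can mimic it. The quickest check is a GFP-only batch at the same total DNA concentration in the same session. If those are malformed too, the problem is technique. If only Smad6 embryos are, reduce its dose.

For damage, start around five 50 ms pulses at 15 to 20 V with electrodes 4 mm apart for neural tubes in ovo, or 5 to 7 V for gastrulae ex ovo. Keep the electrodes off the embryo, cover it with Ringer's, clean them between embryos and seal eggs well. A few windowed, unpulsed eggs will reveal drying or a poor batch.

Next, section the normal-looking embryos. A side can look brightly green from above while the dorsal neural tube is untransfected. Score only axial levels with dorsal GFP, and decide that before looking at Sox10. Use about 1 to 2 µg/µl of endotoxin-free DNA, ideally with Smad6 and GFP on one plasmid.

Timing is the other likely source of variation. BMP is needed for crest induction and again for delamination, and the head runs well ahead of the trunk. For cranial specification, electroporate at HH4 to 5 and score at HH9 to 10. For trunk emigration, use HH10 to 12 and fix about a day later. Late Smad6 may leave Sox10 on while stalling migration, so stage each embryo rather than trusting incubation hours, and always compare the same axial level.

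If Sox10 also varies on the unelectroporated side, standardize fixation and stain the embryos together. Otherwise, stain sections for pSmad1/5/9 to confirm that GFP-positive dorsal cells have lost BMP signaling. If they haven't, sequence the construct and use Noggin or a dominant-negative BMP receptor as a positive control. Aim for ten well-targeted embryos per condition across three sessions, scored blind.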